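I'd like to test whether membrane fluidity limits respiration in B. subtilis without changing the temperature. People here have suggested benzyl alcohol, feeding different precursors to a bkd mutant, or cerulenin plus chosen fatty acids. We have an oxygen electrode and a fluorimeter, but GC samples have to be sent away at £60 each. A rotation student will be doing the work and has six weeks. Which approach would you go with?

I'd use the bkd mutant, provided you can have it growing before the student starts. It changes fluidity within one strain, without a drug that might affect respiration itself.

- Spend two weeks establishing growth at 37 °C in defined medium with about 100 µM 2-methylbutyrate for fluid membranes, isobutyrate for stiffer ones, and one or two mixtures. Include the wild type with the same supplements to reveal metabolic effects.
- Use the next three weeks to measure oxygen uptake and DPH anisotropy on the same mid-exponential cultures, with at least three independent replicates. Use washed cells at 37 °C with saturating glucose, and normalise to protein.
- Send duplicates of the two extremes for GC by week three, costing £240, and keep week six for repeats.

The most useful extra is a rescue with 10 to 30 mM benzyl alcohol. If it promptly speeds respiration in stiff cells but not fluid ones, that argues for fluidity over altered enzyme levels. Also titrate in CCCP at low micromolar concentrations, since ATP demand could mask a limit on electron transport.

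Without the mutant, I'd fall back on a benzyl alcohol titration in the wild type, accepting that it can affect proteins directly. Cerulenin plus fatty acids is better for testing particular chains, but needs too much optimisation and GC for six weeks. Fully replacing the native chains and adapting the cells can take five to eight 1:20 passages, depending on strain and medium. Dilution alone won't tell you when you're done, so each passage needs a £60 GC sample, plus a control without fatty acids to check the drug.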